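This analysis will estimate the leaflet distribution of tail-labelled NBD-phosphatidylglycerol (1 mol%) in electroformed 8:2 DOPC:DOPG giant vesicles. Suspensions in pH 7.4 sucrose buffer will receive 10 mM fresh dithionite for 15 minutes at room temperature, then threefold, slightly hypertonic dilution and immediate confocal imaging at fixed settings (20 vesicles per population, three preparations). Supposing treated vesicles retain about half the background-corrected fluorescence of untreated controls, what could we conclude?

If a reading of one half turned out to be wrong, the step your untreated controls could not have checked is whether dithionite reached exactly one leaflet. An inner-rich membrane could look symmetric if reagent leaked in. To turn a true 70% inside into your 50%, though, leakage would have to destroy nearly 30% of the inner dye. Dithionite is charged, your bilayer is anionic and well above its phase transition, and giant vesicles have a large volume to fill relative to their area. That much entry in fifteen minutes is unlikely. Vesicles with lasting pores would go almost dark and stand out from a cluster at half brightness. Flip-flop, typically taking hours, should add little loss.

The opposite error would be incomplete quenching, making an outer-rich membrane look symmetric. Fresh 10 mM dithionite at pH 7.4 is in enormous excess over the dye and normally finishes accessible NBD within minutes, so this is also unlikely. Threefold dilution only slows the reaction, but you image immediately, and the slightly hypertonic medium avoids swelling and rupture.

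You could therefore conclude that about half the NBD-PG is protected in the inner leaflet and half is exposed outside, so the probe is distributed approximately symmetrically at the time of the assay. That is reasonable evidence for a similar DOPG distribution, although it would not exclude a modest bias such as 55:45. A plateau near one half at a slightly later time would be a useful confirmation.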